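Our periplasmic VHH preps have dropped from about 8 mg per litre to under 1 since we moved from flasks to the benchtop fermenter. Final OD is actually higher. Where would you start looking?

I'd look in the culture supernatant first. VHHs often leak from the periplasm in fermenters, where shear, antifoam and long inductions stress the outer membrane. Run medium, periplasmic extract and the remaining pellet on an anti-tag blot, loading equivalent culture volumes beside a flask control from the same inoculum.

If it's in the medium, harvest earlier or purify it from there, buffer exchanging before nickel capture.

If it's still in the pellet, your extraction may not have scaled with the biomass. Match the flask's ratio of TES buffer to wet cell weight and extract twice. A slightly larger band suggests uncleaved precursor, so slow expression to 20 to 25 °C with 0.1 to 0.2 mM IPTG.

If there's little anywhere, the higher OD may mean that the cells aren't producing. Residual glucose represses lac promoters, so check that it's gone at induction and feed glycerol instead. Plate harvest samples with and without antibiotic to check for plasmid loss, especially with ampicillin, for which a kanamycin vector is the lasting fix.

For the next run, copy the flask medium and induction OD, holding pH near 7 and dissolved oxygen around 30%. Sample at 4 hours and overnight, and keep flasks going to supply protein meanwhile.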